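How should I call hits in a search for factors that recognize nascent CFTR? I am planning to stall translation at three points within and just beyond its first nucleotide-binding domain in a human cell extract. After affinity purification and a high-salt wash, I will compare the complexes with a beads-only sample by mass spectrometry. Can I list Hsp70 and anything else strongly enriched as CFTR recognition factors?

Proteins bound to the ribosome will also be enriched over beads, and high salt does not necessarily remove them. Human ribosomes stalled on luciferase shed most of their 40S in such a wash, yet keep roughly 0.2 Hsp70 per 60S no matter the chain length. Its crosslinks go to eL24, well away from the emerging chain.

Your most useful addition is chain-free 60S taken through the same wash. Blot it with your shortest and longest complexes and an intact 80S reference, detecting each candidate and a protein from each subunit. A candidate that is just as plentiful per 60S without CFTR is probably background.

You can then use your proteomics to check the particles. Normalize iBAQ values to the large-subunit average, look for about one CFTR chain, assess the 40S separately and compare occupancy across stall points. Map crosslinks too, making sure that CFTR yields some, for instance to uL29, before interpreting missing ones.

List factors with length-dependent occupancy and CFTR crosslinks as hits, and move those with constant occupancy and only ribosomal links to a table of likely background.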